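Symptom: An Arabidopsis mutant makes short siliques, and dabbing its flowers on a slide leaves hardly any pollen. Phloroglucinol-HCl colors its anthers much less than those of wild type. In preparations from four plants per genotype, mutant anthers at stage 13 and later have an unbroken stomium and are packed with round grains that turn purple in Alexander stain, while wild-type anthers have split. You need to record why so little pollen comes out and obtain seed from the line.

Diagnosis: The anthers fail to dehisce.

Faint phloroglucinol color misleads when it is the only evidence about opening, because a pale anther can split normally and shed little simply because its pollen has died. Here the anthers have been seen closed, past the normal time of opening, around abundant grains with cytoplasm. The ordinary reading is correct, and you can handle the line as an indehiscent mutant.

Action:

1. Document the phenotype from the preparations you already have. Show mutant and wild type at matching stages, with the stomium and locule contents visible.
2. Calculate the fraction of closed anthers for each plant by dividing the number closed by the number scored. Treat plants as the replicates.
3. Take mature anthers from freshly opened flowers and tear them with a fine needle under a dissecting microscope.
4. Brush the freed pollen onto receptive stigmas of the same plant, and mark those flowers. Pollinate a few other mutant pistils with wild-type pollen as a control for female fertility, labeling them separately.
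5. Look for silique elongation over the next few days, and harvest when the siliques yellow. If only the wild-type pollen works, test germination of the mutant grains. If neither works, check your technique on emasculated wild-type flowers before concluding that there is also a female defect.
6. Record that low pollen release results from failed dehiscence and is accompanied by reduced phloroglucinol staining.

Scope: A secondary wall defect is a sensible hypothesis for the closure. If you later want to claim that less lignin is deposited, compare endothecium autofluorescence in cleared anthers under identical confocal settings, with excitation at 405 nm and collection at 420–530 nm, since the stain mainly reports coniferaldehyde residues. Neither the diagnosis nor seed recovery needs to wait for that measurement.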